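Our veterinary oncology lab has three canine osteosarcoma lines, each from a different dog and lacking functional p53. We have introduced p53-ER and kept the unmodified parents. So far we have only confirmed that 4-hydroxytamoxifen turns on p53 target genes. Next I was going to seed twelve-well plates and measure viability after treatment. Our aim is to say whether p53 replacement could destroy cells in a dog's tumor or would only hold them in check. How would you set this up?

A death count reflects the cells' surroundings as well as their p53 status. In Kras-driven mouse lung cancer, cells that only arrest on plastic can also undergo apoptosis in Matrigel, which better resembles the tumor response. Plates alone could therefore give you a false "no killing" answer. The evidence is limited and inconsistent between laboratories, so you need to find out whether it extends to canine bone tumors.

Base your death measurement on embedded colonies, and repeat every condition in monolayers.

1. Suspend cells in three parts cold Matrigel to two parts medium. Start near 5,000 per well in chambered coverslips, aiming for colonies that never merge. Solidify at 37°C, add medium, and wait about two days.
2. Supply fresh 100 nM 4-hydroxytamoxifen or vehicle every day. Dose the parents too, to reveal toxicity unrelated to the fusion.
3. Three days into dosing, add calcein AM and ethidium homodimer directly to the gels, because harvesting can leave dead cells behind. Image several depths and divide dead cells by live plus dead cells.
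4. Give a second set an hour in 2% paraformaldehyde and another in 1% glutaraldehyde. The latter fluoresces, so quench it and inspect the background. After permeabilizing and blocking, incubate overnight with a cleaved caspase-3 antibody that recognizes the dog protein, trying 1:200 first.
5. Assess arrest in a third set with a BrdU pulse. Release cells for cytometry with 45 minutes in cell recovery solution at 4°C, followed by trypsin.

Judge each format against its own vehicle wells. An apoptosis claim needs both more dead cells and more caspase staining, and the death must not be limited to the middles of big colonies. You may well see arrest too. Show the two formats separately, and seek TUNEL and Ki67 confirmation if p53-restored tumor tissue becomes available.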